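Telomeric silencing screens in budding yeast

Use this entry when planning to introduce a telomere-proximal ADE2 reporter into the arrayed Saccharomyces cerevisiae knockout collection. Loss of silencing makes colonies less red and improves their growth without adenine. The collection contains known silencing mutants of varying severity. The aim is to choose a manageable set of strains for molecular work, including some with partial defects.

1. Plate on both low-adenine and adenine-free medium. In fission yeast centromeric ade6+ screens, colour and growth find strong defects similarly, but intermediate growth is richer in known genes, and picking by colour adds work without adding known genes. That advantage is not established for this organism or site, so compare them here.

2. Include wild type and strong and mild mutants known to affect this telomere. Confirm that the mild one separates from wild type, or partial defects may go unseen.

3. Score each readout from 1, strong derepression, to 4, wild type. Treat growth classes 1 and 2 as a provisional list.

4. Divide known silencing genes by strains in every class of both readouts. This shows which concentrates known factors better.

5. Extend the list classwise until known genes stop appearing, checking that mild mutants are included.

6. Verify deletions by PCR and measure native subtelomeric transcripts, because a reporter can mislead.

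7. Take forward confirmed growth hits, or confirmed colour hits if step 4 favours colour.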